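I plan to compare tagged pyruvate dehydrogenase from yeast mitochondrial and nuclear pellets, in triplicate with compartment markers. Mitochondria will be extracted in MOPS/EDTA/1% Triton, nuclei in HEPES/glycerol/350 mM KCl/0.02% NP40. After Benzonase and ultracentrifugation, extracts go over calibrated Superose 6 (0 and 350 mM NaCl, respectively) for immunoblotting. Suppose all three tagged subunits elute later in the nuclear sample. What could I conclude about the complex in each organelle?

Later elution of all three subunits would ordinarily suggest that nuclear pyruvate dehydrogenase is smaller or less fully assembled than the mitochondrial complex. Triplicates would show that the shift is reproducible, and the markers would help establish where the material came from.

The difficulty is that compartment and buffer change together. The nuclear complex is extracted and run in 350 mM salt, while the mitochondrial complex sees almost none. E1 and E3 attach noncovalently to the E2 core and its E3-binding protein, and several hundred millimolar salt can loosen such contacts, especially during dilution on a column. Released enzymes would elute later, as would the stripped core. Meanwhile, very low salt can favour aggregation or electrostatic exclusion from the resin, making the mitochondrial material elute earlier. Both effects could produce your shift from initially identical complexes, and calibration standards cannot correct for dissociation.

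You could therefore conclude only that the two preparations behave differently under their respective conditions. Their assembly states inside the organelles remain unresolved.

Split a mitochondrial extract, bring half into the nuclear extraction conditions for the same time, and run it at 350 mM NaCl. If it moves to the nuclear position, buffer alone is enough to explain the shift. Then compare both organelles using matched extraction and running buffers. A difference that survives that comparison would support a distinct nuclear form.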